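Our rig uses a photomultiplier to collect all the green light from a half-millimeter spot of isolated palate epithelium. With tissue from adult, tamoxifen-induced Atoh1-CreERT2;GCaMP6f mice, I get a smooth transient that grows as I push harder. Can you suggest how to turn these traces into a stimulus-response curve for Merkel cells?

Ordinarily you would plot peak brightness against displacement, but that credits Merkel cells with all the light. Your driver can mark predominantly other oral epithelial cells, which are also compression-sensitive, and a photomultiplier pools them.

Co-stain for GFP and keratin 8, a Merkel marker, and divide the overlapping area by the total GFP area. Check this yourself, because the labeling is poorly characterized across crosses. Unless overlap is nearly complete, change to VGLUT3-Cre and verify it likewise. Then use a camera and build curves from individual cell bodies 9–12 µm wide.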